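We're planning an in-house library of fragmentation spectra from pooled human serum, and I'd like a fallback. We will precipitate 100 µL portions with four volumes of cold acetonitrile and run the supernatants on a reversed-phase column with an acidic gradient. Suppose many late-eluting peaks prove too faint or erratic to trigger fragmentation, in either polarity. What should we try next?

Before adjusting the instrument, look at the step where you keep one phase and bin the other. A target that associates with the solid will seem scarce however well you measure the liquid. For example, complexes of the immune protein BAFF and its soluble receptor precipitate on ice, for reasons unknown, and a routine cold spin removes nearly all of them.

Your late peaks are hydrophobic compounds, which probably ride into the pellet on carrier proteins. The library would then lack metabolites that your serum really contains.

Go back to fresh aliquots, since acidifying existing extracts won't revive the peaks and your acidic gradient is no substitute. Mix 100 µL of serum with 11.1 µL of 10% formic acid, then add about 445 µL of cold acetonitrile, chill and spin. Experience sets the dose at 1%: less falls short, and going up to 5% adds nothing. Expect more signal in both polarities, with steadier replicates mainly in positive mode, and confirm this for your faint peaks alongside untreated aliquots.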